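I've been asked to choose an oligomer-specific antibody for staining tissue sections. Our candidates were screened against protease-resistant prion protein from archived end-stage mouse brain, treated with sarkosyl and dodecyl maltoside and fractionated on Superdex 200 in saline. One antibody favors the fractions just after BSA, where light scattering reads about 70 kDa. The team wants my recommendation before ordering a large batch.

I can't claim oligomer specificity yet. Large prions apparently stick to the column until micelles release them, and those micelles can dominate scattering. Late-disease material like ours is mostly hundreds of kilodaltons or more, although early or amplified material can be small. Labs disagree, so I'll check by running load and peak on velocity gradients beside monomer and size standards, matching sample density to the top and including a detergent-containing gradient. If the antigen sediments fast, I'll report that bound and drop the oligomer claim. The order should wait.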